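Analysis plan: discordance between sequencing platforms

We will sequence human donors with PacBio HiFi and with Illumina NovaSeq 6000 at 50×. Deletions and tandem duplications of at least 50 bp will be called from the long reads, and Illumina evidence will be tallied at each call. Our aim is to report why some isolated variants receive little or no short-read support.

The customary analysis overlaps unsupported calls with a repeat annotation and concludes that their junctions match the reference. This confuses junctions that cannot be distinguished with junctions that were seldom read correctly. Roughly three quarters of unsupported duplications and two fifths of unsupported deletions in such data are distinguishable, and most of those lack correct crossing reads. We will therefore measure both properties.

1. We will define unsupported variants as having fewer than five split or hidden split reads, the latter being unclipped reads that would score better split. We will select a few dozen, with supported variants for comparison, all over 4 kb from another variant.

2. We will cluster HiFi reads by their summed insertion and deletion lengths, counting indels of at least 10 bp. The cluster closest to the variant's size will be assembled with SPOA, including 2 kb flanks.

3. Because a faulty consensus makes good reads look bad, each allele must contain exactly one structural variant of at least 50 bp, within 100 bp of the expected size. It must have at least three fully spanning reads with under 0.1% error and no indel over 10 bp. One haplotype must yield no variant calls against it.

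4. Every read-length window crossing a breakpoint will be aligned to the reference with and without the variant. The fraction scoring better with it is the expected support (ES).

5. We will map the Illumina reads to each allele with BWA-MEM and count breakpoint-crossing reads free of mismatches and indels. Supported variants with high ES should average about 15–20.

6. Both measures will be compared between groups, separately for deletions and duplications.

Variants with ES below 0.3 will be reported as needing longer reads. At 0.5 or above, few clean reads will prompt an allele recheck, then a search for noisy, absent or mismapped reads. Where both measures are high, we will examine aligner and caller thresholds.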